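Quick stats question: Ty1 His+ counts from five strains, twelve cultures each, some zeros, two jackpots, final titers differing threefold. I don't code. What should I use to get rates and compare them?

Use maximum likelihood fluctuation analysis in a browser tool such as webSalvador, which needs no coding. It fits the Luria-Delbrück distribution, so keep both the zeros and the jackpots. Exclude a jackpot only with evidence that His+ cells were already in the inoculum.

For each strain, enter the twelve raw counts and the fraction of the culture plated, often called plating efficiency. The fit gives m, the expected number of events per culture. Divide m and its confidence limits by that strain's final viable cells per whole culture, rather than per mL, to get the rate per cell per generation.

Compare strains with a likelihood ratio test that includes each strain's final cell number. Apply a Holm correction, or simply require p below 0.0125 for four comparisons with wild type. Report apparent rates, 95% intervals and fold changes with harvest phase and doublings, and avoid t tests on the counts. The fit assumes His+ cells grow as well as the rest, but their share can fall with doublings and toward stationary phase. If your titers reflect different growth phases, confirm key comparisons at a matched mid-exponential density.

If the titers differ threefold among cultures of the same strain, use a method that accounts for that variation, such as the web version of flan or mlemur. If your cultures started from a heavy inoculum and grew only a few generations at 20°C, report median His+ frequencies instead, using each culture's own titer, and compare them by Kruskal-Wallis with Dunn's test in Prism.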